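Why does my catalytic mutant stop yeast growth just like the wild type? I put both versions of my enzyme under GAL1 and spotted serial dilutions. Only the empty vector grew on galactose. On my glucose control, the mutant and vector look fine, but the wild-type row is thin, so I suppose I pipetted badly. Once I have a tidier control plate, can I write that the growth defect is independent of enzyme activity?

No, and that thin row may be your result. GAL1 leaks on glucose, and a trace of a potent enzyme can inhibit growth. Galactose raises expression so far that even a barely active mutant may do the same, so two blank rows cannot show that catalysis is irrelevant. Respot several fresh transformants, grown in selective glucose and matched for density, on both sugars. Compare wild type with mutant on glucose first, using the vector as your reference. If only the wild type is consistently inhibited, and a blot confirms that the mutant is made, your data support catalytic dependence.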